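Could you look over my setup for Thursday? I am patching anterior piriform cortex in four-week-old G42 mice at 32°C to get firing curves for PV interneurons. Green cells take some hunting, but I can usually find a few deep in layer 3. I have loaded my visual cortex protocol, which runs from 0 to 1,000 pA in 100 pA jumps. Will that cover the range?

Switch to PV-Cre for that question. Such scarce, deep labeling warns that a line may be marking another cell type, and piriform G42 cells are not fast-spiking. Plan on roughly 450 MΩ, 1 ms spikes and strong adaptation, with a ceiling near 70 Hz. Your first jump could already exceed rheobase.

On Thursday, use 10 pA increments and patch neocortical green cells in the same slices as a health control. The evidence is limited, so compare directly with piriform PV-Cre cells, and stain before calling yours PV-positive.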